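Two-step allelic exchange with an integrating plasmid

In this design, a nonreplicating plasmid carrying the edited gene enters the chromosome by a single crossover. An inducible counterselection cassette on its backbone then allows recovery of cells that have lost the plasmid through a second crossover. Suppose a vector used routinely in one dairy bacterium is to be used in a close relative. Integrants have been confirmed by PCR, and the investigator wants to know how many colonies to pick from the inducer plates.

That depends on selection in the new host, which earlier success cannot establish. A single repressor substitution, unnoticeable in one species, can cost a thousandfold in its relative. The evidence comes from streptococcal cassettes, so test the vector directly.

Sequence the cassette and integrate several variants at the target locus. Plate dilutions with and without inducer, keeping the backbone antibiotic in both so that plasmid loss is not counted as escape. Seek at least a thousandfold drop and normal uninduced growth. If counts are similar, nearly every colony will still be an integrant, so change variants before picking any.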